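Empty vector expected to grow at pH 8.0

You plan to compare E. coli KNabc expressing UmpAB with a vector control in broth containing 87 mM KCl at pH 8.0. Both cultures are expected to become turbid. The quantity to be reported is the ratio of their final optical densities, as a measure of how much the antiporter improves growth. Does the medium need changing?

Your readout is a ratio, so a graded difference is all that you need. With 87 mM KCl at pH 8.0, the vector control grows and cells carrying a K⁺/H⁺ antiporter grow better, which is the comparison you intend to report.

Background growth becomes a problem when clones must be sorted by growth versus no growth. In that case you would omit the KCl and remain at pH 8.0. Here, keep the medium as planned, inoculate both strains equally, read them at the same time, and report the ratio.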